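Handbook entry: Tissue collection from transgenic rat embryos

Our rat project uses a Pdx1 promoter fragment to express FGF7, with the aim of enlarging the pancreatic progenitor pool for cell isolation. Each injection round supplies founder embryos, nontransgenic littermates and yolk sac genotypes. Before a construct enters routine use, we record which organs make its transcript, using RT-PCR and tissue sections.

1. List related organs that respond to the cargo. Lung qualifies through its foregut origin and FGFR2b. Published promoter maps are insufficient, because a progenitor-maintaining signal may preserve cells that would otherwise express the promoter only briefly.
2. Stain wild-type organ buds for PDX1 with long exposures. Faint early expression can vanish later.
3. Collect before birth and keep every founder's lung with its digestive organs. In mice, Pdx1-driven FGF10 malforms the lung in about half of founders and can kill newborns. Whether FGF7 does so in rats needs testing here.
4. Process every lung lobe under its own label. A lone lobe may be affected, so one piece cannot clear the organ.
5. Pair transgene-specific RT-PCR with in situ hybridization at several levels. Small clusters can supply protein to a wide area.
6. Take negatives from nontransgenic littermates, since healthy-looking transgenic lobes may have been exposed earlier.
7. Tally affected founders and co-stain for FGF7 and PDX1. Recurrence implicates the construct, while retained PDX1 supports progenitor maintenance without proving it.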